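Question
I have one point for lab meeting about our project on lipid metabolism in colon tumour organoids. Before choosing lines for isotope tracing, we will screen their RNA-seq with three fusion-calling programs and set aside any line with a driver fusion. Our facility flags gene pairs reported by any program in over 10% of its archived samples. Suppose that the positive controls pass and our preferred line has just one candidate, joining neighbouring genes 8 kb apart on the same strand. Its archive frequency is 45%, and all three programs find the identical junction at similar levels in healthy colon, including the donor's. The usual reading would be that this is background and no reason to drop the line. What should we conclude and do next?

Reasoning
A recurrence filter works when frequent calls reflect normal transcription or technical artefacts, and true drivers are rare in the archive. That assumption can fail if an archive is dominated by one tumour type with a common driver, so the 45% frequency would not settle the matter alone. Here, however, the identical junction appears at similar levels in healthy colon, which is evidence independent of the archive's composition.

Proximity could also mislead, since a small deletion can join neighbouring genes and create a real oncogenic fusion. A somatic event of that kind should be confined to the tumour or enriched there, and this one is neither. Tumour contamination or a precancerous field might explain a signal in the donor's normal tissue, but would not explain comparable levels in other healthy colons. An inherited structural variant remains formally possible, although one so widespread would give no reason to call it this tumour's driver.

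Agreement among three programs does not exclude a shared alignment error, but such an error would also be background. The most natural explanation is transcriptional read-through. RNA polymerase is known to run past the end of a gene into a nearby neighbour on the same strand, after which splicing yields a reproducible chimeric junction. A gap of 8 kb fits that well.

The remaining question is whether the screen could have missed something, or whether this transcript could disturb the tracing. Passing positive controls and using three callers give reasonable assurance for expressed fusions, which is what the screen was meant to cover. Even if one partner were a lipid enzyme, a transcript present at normal colonic levels would be part of the tissue's ordinary biology. Confirming the junction by PCR or sequencing the locus would therefore be very unlikely to change the choice.

The usual reading holds with high confidence. The point for lab meeting is that no driver fusion was detected and the sole candidate is background, most likely normal read-through. The preferred line should be kept and taken forward to isotope tracing.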